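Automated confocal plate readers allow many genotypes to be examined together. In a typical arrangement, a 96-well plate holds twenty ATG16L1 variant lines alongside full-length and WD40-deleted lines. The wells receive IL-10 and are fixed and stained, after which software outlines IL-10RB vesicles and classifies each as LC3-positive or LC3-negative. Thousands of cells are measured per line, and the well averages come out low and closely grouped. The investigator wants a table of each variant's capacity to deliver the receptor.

A hasty report would call all the variants normal, although the plate cannot even distinguish the deletion from full-length protein. Overlap reflects arrival rate multiplied by residence time, and IL-10RB probably stays with LC3 only briefly. Imaging more cells mostly measures the background more precisely.

The decisive change is to add bafilomycin A1 before the ligand, which probably holds the receptor in place by slowing trafficking and degradation. The drug blocks V-ATPase-driven LC3 lipidation, another WD40-dependent event, but sharing a domain does not mean sharing drug sensitivity. IL-10RB overlap rises under treatment and is lower without the domain.

1. Put both controls on every plate, ideally with LC3B stably expressed at matched levels in all lines. Reserve some wells for drug without ligand.
2. Pretreat with 75–100 nM bafilomycin in complete medium for one to two hours.
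3. If you label surface receptor, do so next, on ice and with the drug present.
4. Dispense warm medium containing bafilomycin and about 50 ng/ml IL-10, and incubate for 30 minutes.
5. Fix in 100% methanol at −20°C for five minutes, then stain.
6. Have the software divide LC3-positive receptor vesicles by all receptor vesicles in each cell. Export the total separately, because WD40 loss also reduces early vesicle numbers.
7. Repeat the analysis with one channel shifted. The drug accumulates ordinary autophagosomes, which raises chance overlap.
8. Tabulate (variant − deletion)/(full-length − deletion), so that one means full activity and zero matches the deletion. Do not rank any plate whose controls fail to separate.

The evidence is limited to engineered cells and establishes neither the best timing nor sensitivity to mild defects. Begin with a control-only plate and adopt the shortest exposure that gives clear separation. Describe the outcome as delivery to LC3-positive compartments, since overlap does not prove lipidation on the receptor's own membrane.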